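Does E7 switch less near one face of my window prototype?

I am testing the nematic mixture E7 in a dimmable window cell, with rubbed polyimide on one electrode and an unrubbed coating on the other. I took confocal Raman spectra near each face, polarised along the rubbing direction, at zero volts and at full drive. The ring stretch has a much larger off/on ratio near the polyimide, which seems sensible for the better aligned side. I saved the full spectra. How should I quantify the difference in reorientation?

Best answer: First find out how much of that difference is optical. Switching changes the refractive index, which moves and distorts the focus even with the stage still. The collected signal changes by a different factor at each depth, and this can look just like an anchoring effect.

You need an E7 band that ignores polarisation. In 5CB, 625 cm⁻¹ serves, but treat it only as a candidate in your mixture. Rotate the laser polarisation on a uniformly aligned, untwisted sample and confirm that it stays constant while the ring stretch oscillates. A reference that varies with orientation will spoil the correction.

Then take the ring intensity S and reference intensity N from each saved spectrum and calculate R = (S_off/N_off)/(S_on/N_on). Both bands come from the same volume, so the optical factor cancels.

Compare R at the two faces, with error bars that include the noise in N. Only a gap that remains supports different reorientation. If no band passes the rotation test, say that your ratios cannot settle the question.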